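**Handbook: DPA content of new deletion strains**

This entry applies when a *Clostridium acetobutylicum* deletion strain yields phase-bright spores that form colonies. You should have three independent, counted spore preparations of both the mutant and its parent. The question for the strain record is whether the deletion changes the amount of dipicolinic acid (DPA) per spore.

The customary test compares boiled supernatants at 270 nm against buffer. It can pass a mutant that has virtually no DPA, because other material can supply the absorbance. This is known from *C. difficile*, and its frequency elsewhere is uncertain.

1. Take two 1 ml aliquots of about 2 × 10^7 spores from every preparation. Backgrounds differ between batches, so controls cannot be shared.
2. Boil one for an hour while the other stays at 37°C, then pellet both. The unboiled tube shows what absorbs without extraction.
3. Record both A270 values and subtract unboiled from boiled. A high value that barely rises suggests interference or leaked DPA.
4. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Read fluorescence after 15 minutes (excitation 270 nm, emission 545 nm). This distinguishes DPA from other absorbers.
5. Include standards in the same buffer and a DPA-spiked extract, because the signal can be suppressed. If the spike is recovered, enter the terbium result in the record.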